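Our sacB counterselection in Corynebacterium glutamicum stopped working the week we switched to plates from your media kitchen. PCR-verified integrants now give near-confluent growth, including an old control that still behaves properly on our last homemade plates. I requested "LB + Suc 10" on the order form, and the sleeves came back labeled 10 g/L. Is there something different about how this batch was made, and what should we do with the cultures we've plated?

Going by the label, this batch has a tenth of the sucrose you need. The usual sacB concentration is 10% (w/v), or 100 g/L, and "Suc 10" appears to have been read as 10 g/L, which is 1%. That is too little for reliable counterselection and explains why your control fails only on the new plates. Your strains are very likely fine.

1. Treat the growth on these plates as unselected. Most cells will still be integrants, so it isn't worth screening. Relabel the unused sleeves as 1% sucrose.

2. Reorder as "LB agar with 100 g sucrose per litre final volume (10% w/v), no antibiotic" and attach your homemade recipe so the salt matches too. To make them sooner yourself, autoclave the ingredients for one litre of LB agar in 800 mL, cool to about 55 °C, and add 200 mL of warm, filter-sterilized 50% sucrose.

3. Restart from your verified integrant stocks or kanamycin plates. If the plated cultures are all you have, streak them on your usual kanamycin medium, typically 25 µg/mL, and reconfirm single colonies by PCR. Keep the plates until you have recovered the strains, and check sucrose sensitivity, since weak selection may have enriched sacB mutants.

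4. Grow overnight without antibiotic at 30 °C, then spread 100 µL of undiluted, 1:10 and 1:100 culture on 10% sucrose and incubate for two to three days. Any refrigerated outgrowth can go straight onto leftover homemade plates today.

5. Spot dilutions of your old control on the new batch and on plain LB. Expect counts roughly a thousandfold or more lower on sucrose. If it still grows freely, use homemade plates while the batch record is checked.

6. Patch about 50 colonies with and without kanamycin. Check the sensitive ones by PCR with primers outside the homology arms, because the second crossover can also restore wild type.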